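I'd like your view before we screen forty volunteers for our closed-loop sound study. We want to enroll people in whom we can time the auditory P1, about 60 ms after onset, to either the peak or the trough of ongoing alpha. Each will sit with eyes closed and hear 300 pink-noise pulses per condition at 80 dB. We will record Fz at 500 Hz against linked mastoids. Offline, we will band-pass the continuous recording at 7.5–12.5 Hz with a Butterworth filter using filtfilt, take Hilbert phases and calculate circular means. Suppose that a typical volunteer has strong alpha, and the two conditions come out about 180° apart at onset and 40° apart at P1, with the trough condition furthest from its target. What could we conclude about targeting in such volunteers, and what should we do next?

The tempting reading is that targeting works at onset, but the sound resets alpha and spoils the trough condition by P1.

At 10 Hz, 60 ms advances phase by 0.060 × 10 × 360° = 216° in both conditions, so undisturbed rhythms should remain opposite. A fixed audio delay or misjudged alpha frequency would shift both conditions similarly, and cannot explain convergence. Weak alpha is excluded by the premise, and random timing jitter would mainly widen the distributions. Something related to the sound is therefore the likely cause.

That need not be a reset. The analysis treats the filtered phase as belonging to ongoing alpha, yet an 80 dB pulse evokes a substantial P1–N1–P2 complex at Fz against mastoids, with energy in the alpha band. A filter 5 Hz wide spreads this over roughly 1/5 s, and filtfilt spreads it backward as well as forward. The estimate at 60 ms can thus include the later N1 and P2, and even the onset estimate may be affected.

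Adding the same evoked component to two opposite oscillations pulls both toward its phase. If that phase lies nearer the peak, the trough condition looks worst even with perfect targeting. Strong eyes-closed alpha does not exclude this, since its size at Fz relative to the evoked response is unmeasured. Nor do 300 trials help, because the bias repeats on each. True resetting could give the same pattern, and a causal filter would introduce delay without cleanly separating the two.

These results would therefore suggest that the triggers separate the conditions at onset, but would establish neither failed P1 targeting nor resetting. Enrolling on them risks selecting people for small evoked responses.

Before screening all forty, interleave muted trials in a few volunteers, with identical triggering and logging, spaced clear of neighboring sounds. Measure phase 60 ms after the would-be acoustic onset, and base enrollment on the error and circular spread in those trials. Muted conditions will probably remain near 180° apart. That expectation is fairly firm, whereas whether each lands on its intended phase remains to be measured.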